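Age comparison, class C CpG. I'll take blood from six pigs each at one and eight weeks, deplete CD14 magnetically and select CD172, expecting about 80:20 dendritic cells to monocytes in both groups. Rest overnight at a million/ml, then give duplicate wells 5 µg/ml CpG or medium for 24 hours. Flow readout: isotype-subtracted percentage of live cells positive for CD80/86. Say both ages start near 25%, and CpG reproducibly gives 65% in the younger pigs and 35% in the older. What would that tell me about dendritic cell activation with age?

Picture what our cells go through. They leave the blood, pass through two magnetic separations and spend a night in medium, where some mature a little and some die. Could that leave the older pigs' cells spent before CpG arrives? Both ages sit near 25% positive, so neither is close to a ceiling, and we count only live cells. Selective loss of the fragile plasmacytoid cells could matter, but it would have to be strongly age-dependent, and nothing here suggests that. Comparable live recovery would be reassuring.

Then CpG enters endosomes and engages TLR9, particularly in plasmacytoid cells. Over the following hours they release interferon and other cytokines, their neighbors respond, and CD80/86 accumulates. At 24 hours we should still be seeing that response.

Our monocytes experience those cytokines too, so could they explain the result? The younger cultures gain 40 percentage points and the older ones gain 10. If monocytes remain about 20% of live cells, even switching every one from negative to positive supplies only 20 points. That cannot cover either the younger pigs' rise or the 30-point age gap. Even in that extreme, the younger dendritic cells must gain 25 points within their own population, against 12.5 for the older ones if their monocytes contribute nothing. Realistically, some monocytes start positive and they respond at both ages, so their share of the gap will be smaller.

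We can read this as a stronger CD80/86 response to class C CpG in blood dendritic cells from one-week-old pigs than from eight-week-old pigs, about four times the net increase in the cultures as measured. By this readout, the neonatal cells are readily activated. The conclusion applies to the dendritic cell population with this ligand and dose. Subset staining would tell us whether it reflects more responsive individual cells or a larger plasmacytoid share.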